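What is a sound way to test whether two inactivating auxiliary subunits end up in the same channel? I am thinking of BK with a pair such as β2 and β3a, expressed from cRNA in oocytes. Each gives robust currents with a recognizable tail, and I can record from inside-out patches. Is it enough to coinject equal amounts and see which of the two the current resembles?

That shortcut can make a perfectly good subunit seem unable to assemble. Equimolar human β2 and mouse β3a produce essentially β2-like currents, even though β3a is potent alone and inactivates two to three times faster. It takes about a fourfold β3a excess to recover half of its slow tail. Even then, an intermediate tail could come from either shared channels or two populations.

1. Titrate before anything else. With β2:α around 1:1, supply β3a at 4, 8, 12 and 24 times the β2 dose. Do not count on remaking cRNA or changing α to cure the imbalance.
2. Transcribe the cRNAs together and stay with those stocks and one oocyte batch, so that a single correction holds.
3. Describe each mix by p = sQ2/(sQ2 + Q3), which turns the injected doses into an effective β2 fraction through an unknown advantage s. Raw ratios can prevent fits from converging.
4. Remove inactivation gradually with timed exposures to 0.05 mg/ml trypsin in zero calcium, testing at +160 and then −160 mV in 10 µM calcium between exposures. Express steady current as a fraction, f, of the fully digested current.
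5. Fit single-β patches to f = [1 − exp(−t/τ)]^n. Expect n near four if occupancy is full, and roughly sevenfold slower digestion for β2. Similar rates would defeat the test.
6. Taking a = exp(−t/τ2) and b = exp(−t/τ3), fit all mixes simultaneously to [1 − pa − (1 − p)b]^4 for random mixing, then to p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Free only s, and examine residuals ratio by ratio.
7. Graph slow tail amplitude against f, which bends under mixing and is nearly linear under segregation.
8. Record single channels near 1:8 for at least 40 sweeps. Immediate, reduced-conductance tail openings occur in nearly every β3a sweep and never with β2, so intermediate frequencies indicate coassembly.

A good fit does not prove independence. Because the bias is unexplained, retitrate for any other pair, species or expression system.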